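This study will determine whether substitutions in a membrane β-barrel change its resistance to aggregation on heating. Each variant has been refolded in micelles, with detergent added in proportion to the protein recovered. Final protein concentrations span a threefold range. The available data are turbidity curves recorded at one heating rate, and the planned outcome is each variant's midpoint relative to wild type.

First, scan wild type in two series, varying protein fivefold at constant detergent and varying both eightfold at constant ratio. Plot each set of midpoints against protein concentration without pooling, as the slopes may have opposite signs.

Proportional dosing does not ensure comparability. Even with a large micelle surplus, protection from additional detergent can apparently exceed the harm from additional protein, flattering concentrated preparations. The generality of this effect is uncertain, so these controls will establish its direction and size here. Rank variants only from new scans sharing both absolute concentrations and heating rate.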